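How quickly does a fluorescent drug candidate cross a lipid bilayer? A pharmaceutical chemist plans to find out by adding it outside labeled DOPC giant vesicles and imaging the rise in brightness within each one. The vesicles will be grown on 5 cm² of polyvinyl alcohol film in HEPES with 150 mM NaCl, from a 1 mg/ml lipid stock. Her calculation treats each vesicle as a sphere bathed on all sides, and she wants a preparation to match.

Work backward from the signal. Entry depends on exposed membrane area, so each vesicle must float clear of its neighbors.

Whether it does depends on growth. Low salt produces separate spheres that tapping frees singly. Physiological salt produces crowded, attached hemispheres, so tapping delivers clusters whose members shield one another. Two requirements follow.

First, the vesicles must grow apart, which means spreading little lipid. A volume V in µl at concentration c in mg/ml deposits Vc micrograms. Over an area A in cm², the load is Vc/A. Setting this to 1.3 µg/cm² gives

V = 1.3A/c.

She therefore spreads 6.5 µl uniformly, vacuum dries it for at least two hours, and swells it in 1 ml for an hour.

Second, release must be mild. Tapping sheds groups, and sonication makes small vesicles with tubules, so she gently pipettes 200 µl up and down just above the film.

The value 1.3 is a starting point from qualitative observation. She should inspect the vesicles after transfer by cut tip onto casein-treated glass, and lower the load if clusters remain.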